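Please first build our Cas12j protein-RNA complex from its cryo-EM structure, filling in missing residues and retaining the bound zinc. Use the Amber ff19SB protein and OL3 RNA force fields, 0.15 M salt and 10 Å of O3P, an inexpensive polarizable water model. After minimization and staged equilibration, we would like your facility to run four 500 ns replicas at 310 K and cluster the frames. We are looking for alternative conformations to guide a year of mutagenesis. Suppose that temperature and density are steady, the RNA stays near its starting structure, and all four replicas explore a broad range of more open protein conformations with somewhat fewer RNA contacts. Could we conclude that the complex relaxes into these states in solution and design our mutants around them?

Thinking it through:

Steady temperature and density tell us that the thermostat and barostat work, but little about whether opening is real. Rebuilt residues could start out strained, although staged equilibration should relieve much of that, and we would expect mostly local movement. The 10 Å water layer matters more once the protein expands, because it leaves only about 20 Å between periodic copies. A domain moving outward by 10 Å would bring that gap close to the roughly 8 Å screening length at this salt concentration, potentially distorting the open states.

Then there is the water itself. The usual partner for ff19SB is OPC, and neither it nor OL3 was developed with O3P. A model can reproduce bulk water well while slightly misjudging how strongly water competes for protein and RNA groups. Fixed solute charges already include average polarization, so adding polarizable water need not improve that balance.

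Suppose each contact were just 0.1 kcal/mol too easy to replace with water. An opening that breaks thirty contacts would gain 3 kcal/mol, and with thermal energy near 0.6 kcal/mol, its population relative to the closed state would rise over a hundredfold. A multidomain protein wrapped around charged RNA offers many such contacts. We would see varied open conformations and fewer RNA contacts, while base pairing and stacking could keep the RNA near its starting shape. That matches the proposed outcome, and all four replicas would agree because they share the same energy function. Real relaxation from a frozen structure could look identical.

We therefore could not conclude that these states occur in solution. The risk of solvent-driven opening is substantial, though we cannot say that it is the cause. Before choosing mutants, we should compare replicas from the same starting structure in O3P and OPC, giving both enough padding for the expanded protein. Openings that recur in both would be reasonable hypotheses for mutagenesis, while those confined to O3P would not justify a year at the bench.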